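What does a search miss when it knows too well what it wants? Some mobile DNA elements carry neighbouring sequence with them to new places in the genome. Software that recognises this cargo only above a minimum length undercounts such events, because real cargo can be just a few letters long.

Protein chemists have a similar difficulty. They catch one member of a membrane complex with an antibody, see what comes along, and often require each partner to retrieve the first in return. Real partners frequently fail, possibly because the antibody's target is buried. In both searches, a familiar trait has become an entry requirement.

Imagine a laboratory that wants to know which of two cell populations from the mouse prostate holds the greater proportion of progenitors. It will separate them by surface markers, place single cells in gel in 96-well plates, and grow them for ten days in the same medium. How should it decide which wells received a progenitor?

Any answer needs a definition of success, and the tempting one, a visible ball of cells called an organoid, depends on size. Definitions drawn from conspicuous examples exclude the inconspicuous ones. A tiny clone would vanish like a short piece of DNA cargo, leaving the less prolific population looking poor in progenitors. In mouse mammary cultures, inspection misses about half the productive luminal wells. For prostate, this is a suspicion to test.

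Software can simply keep shorter sequences, but an observer cannot count what is invisible, so a second assay is needed. The laboratory should dissociate every well, however empty it looks, and replate each separately under conditions known to support colonies from both populations. Colonies from apparently empty wells would expose the undercount. The proportion of wells yielding colonies should be reported as frequency, and the number from each positive well, separately, as output.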